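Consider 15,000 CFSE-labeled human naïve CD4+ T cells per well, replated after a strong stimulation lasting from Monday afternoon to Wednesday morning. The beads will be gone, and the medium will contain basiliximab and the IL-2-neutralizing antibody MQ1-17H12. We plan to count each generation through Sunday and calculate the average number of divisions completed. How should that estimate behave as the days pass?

The important detail is that these cells face four days of IL-2 blockade, which reduces survival. The estimate should level off while resting on ever fewer founders.

To see why, start with one founder. After i divisions it yields 2^i descendants, so an absolute live count N_i represents C_i = N_i/2^i founders. Division leaves ΣC_i unchanged, whereas death lowers it. The mean division number is therefore M = Σ(i × C_i)/ΣC_i.

Now multiply every C_i by the same survival factor. It cancels out of M, but smaller counts make M noisier. A useful remedy must thus raise the counts without shifting M.

Algebra cannot identify that remedy, but one is known for human naïve cells strongly activated for 42 hours. Adding 31.6 U/mL IL-2 to 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab improves survival with no detectable extra division. Against parallel blockers-only wells, expect a larger late ΣC_i and matching M. If M increases, try a lower dose first.

Unless blockade alone leaves enough cells to define Sunday's plateau, add the IL-2 on Wednesday.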